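Amplifying and cloning a plant's transcripts is meant to tell you which sequence a gene expresses. But duplicated first exons can yield two transcripts that amplify unequally, probably because their leaders differ. With one forward primer, the rarer form can win the vote every time.

Now take human gene counting. One primer pair is supposed to amplify every copy, but a variant beneath a primer can hide one of them, and you get a beautifully reproducible undercount. Both methods report only what their entry requirement lets through.

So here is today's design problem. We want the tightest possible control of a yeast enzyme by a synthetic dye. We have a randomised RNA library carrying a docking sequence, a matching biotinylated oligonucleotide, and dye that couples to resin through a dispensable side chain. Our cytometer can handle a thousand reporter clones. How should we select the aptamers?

Many of you will say Capture-SELEX, because release from the oligonucleotide rewards a change of shape. It does that well. But the oligonucleotide is our primer, and a docking sequence folded into the aptamer is our unreadable primer site. Those RNAs leave in the wash. We know, from admittedly little evidence, that the strongest regulator can leave with them, so we might settle for leaky control.

The PCR remedy is to change primers. Here we also drop the docking requirement for half the library. Run about seven capture rounds and, separately, ten on a dye column. Since the column doesn't select for switching, expect mostly duds. Sample 100 clones per pool, then pour your remaining capacity into the late column rounds, and judge each by its best retransformed clone, however dismal its median.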